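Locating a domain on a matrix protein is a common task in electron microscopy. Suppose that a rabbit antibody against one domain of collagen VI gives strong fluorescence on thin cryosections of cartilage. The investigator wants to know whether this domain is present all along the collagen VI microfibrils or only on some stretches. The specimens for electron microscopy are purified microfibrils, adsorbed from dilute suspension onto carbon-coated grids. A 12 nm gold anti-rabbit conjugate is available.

Choose the labeling scheme by asking what lies between the gold and the epitope. Within sections of dense, cross-linked matrix, a gold secondary can give very few particles even when fluorescence is strong, probably because the conjugate is too bulky to enter. There one plans for a primary, an unconjugated bridging antibody, and gold directed against the bridge's species.

These microfibrils, however, have been purified and spread on a support. They lie open to the solution with no surrounding matrix, so the ordinary primary and gold secondary are the right choice. A bridge would add up to roughly 10–15 nm between epitope and particle with no access problem to solve.

Float the grids on drops at room temperature, and do not let them dry between steps.

1. Rinse in PBS and block in 2% BSA in PBS for about 30 minutes.
2. Incubate with the rabbit primary in blocking buffer for about an hour, trying several dilutions on the first occasion.
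3. Wash on several drops of PBS.
4. Incubate with the gold anti-rabbit conjugate for about an hour, starting at the supplier's recommended dilution.
5. Wash thoroughly in PBS and fix briefly in 2% glutaraldehyde.
6. Rinse in distilled water to remove phosphate, apply a negative stain, and dry.

Process a grid without primary and another with nonimmune rabbit IgG at the same time. Select well-separated microfibrils, count particles per unit length, and compare the counts with those on the control grids. Inspect the bare carbon for background as well.

Finally, record the positions of particles along each microfibril. No antibody occupies every epitope, so a short gap does not establish that the domain is missing. Look for long unlabeled stretches that recur in independent preparations.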